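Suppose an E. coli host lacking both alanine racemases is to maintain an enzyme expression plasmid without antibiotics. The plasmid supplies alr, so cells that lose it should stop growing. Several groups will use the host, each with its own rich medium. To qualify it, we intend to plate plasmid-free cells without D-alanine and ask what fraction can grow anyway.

An escape count includes only cells able to form colonies on that agar. In some E. coli cell-wall auxotrophs, D-alanine-independent colonies are about tenfold commoner on brain-heart infusion with sucrose and magnesium than on LB. Frequency therefore needs measuring on each: f = selective count ÷ supplemented count on the same agar, using washed cells and correcting for dilution. Count only colonies that regrow under the same selection. Since a claim must cover both media, it takes the larger f. Qualify the host on that value, and accept it once plasmid retention holds in each group's medium.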